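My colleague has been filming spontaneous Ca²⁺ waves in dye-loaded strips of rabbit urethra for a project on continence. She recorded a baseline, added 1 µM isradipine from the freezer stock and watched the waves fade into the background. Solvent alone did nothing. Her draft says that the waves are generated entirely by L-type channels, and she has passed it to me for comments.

The observation supports the phrase "isradipine-sensitive waves", but the draft goes further. Isradipine also inhibits T-type channels in this concentration range. Simply swapping drugs would leave the opposite problem, since Cav1.3 is an L-type channel that can partly escape dihydropyridines. In mouse renal pelvis, the choice between isradipine and nicardipine at 1 µM can decide whether waves disappear or carry on. The reason is unsettled, and she must check whether urethra behaves similarly.

I recommend four sets of strips, receiving isradipine, nicardipine, the selective T-type inhibitor TTA-A2 or matched solvent. She should cover 1 nM to 10 µM in tenfold increments, with ten minutes of equilibration before each five-minute movie. Frequency and travel distance should be averaged per rabbit. She should also track movement, since contractions can outlast detectable fluorescence.

An L-type claim gains support if both dihydropyridines work at submicromolar levels. Should nicardipine fail, she should list Cav1.3 block, T-type block or both as possible actions of isradipine. A response to TTA-A2 would argue against her word "entirely".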